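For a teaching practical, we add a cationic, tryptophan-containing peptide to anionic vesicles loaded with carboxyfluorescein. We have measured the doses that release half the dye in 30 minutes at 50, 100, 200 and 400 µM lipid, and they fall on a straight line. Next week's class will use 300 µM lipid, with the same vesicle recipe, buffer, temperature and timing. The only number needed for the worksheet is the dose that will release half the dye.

Start from conservation of peptide. The total P is the free concentration F plus the bound concentration xL, where L is lipid and x is bound peptide per lipid. The mole-fraction partition coefficient is K = xW/F, with W the concentration of water. Substituting F = xW/K gives

P = x(L + W/K).

If a fixed leakage corresponds to fixed x and K, this is a line, P = aL + b. Fitting it is called equi-activity analysis.

Trouble arises when the slope and intercept are read as actual binding. Dye escape also involves insertion and defect formation, so the fitted x and K are apparent, and K may exceed a tryptophan-derived value severalfold. A question about bound amounts would call for resolving emission spectra into free and bound bands.

The worksheet, however, asks only for a dose giving equal leakage. That is the quantity you measured, the conditions are unchanged, and 300 µM lies inside your range. Fit a and b to the four points, calculate P = a × 300 µM + b, and give the class that dose.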